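When several users depend on one limited resource, each one's share comes at the others' expense. Take a rapid test strip that uses the same antibody to label its target and to catch it. Add more labelled antibody and the line can weaken, probably because it gets there first and covers the sites needed for capture.

Or take a developing fly wing. Overexpress a permanently active receptor, and a signal that it raises in cultured cells drops below normal, probably because it deprives a native receptor of their common partner. In both, the trouble seems to lie in what is shared.

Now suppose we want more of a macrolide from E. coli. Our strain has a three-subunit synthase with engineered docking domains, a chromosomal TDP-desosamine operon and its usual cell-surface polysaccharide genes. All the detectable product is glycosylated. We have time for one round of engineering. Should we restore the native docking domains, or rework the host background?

The counterpart of those capture sites, and of that partner, is the TDP-sugar precursor, which surface polysaccharide enzymes also consume. Neither analogy predicts the next fact, which remains unexplained: sugar genes can shrink polyketide output to a few percent while leaving no free aglycone. Trust the clean chromatogram, and you may settle for a gain of about a third when tenfold was available.

So favour the host, because complete conversion doesn't show that sugar is plentiful. Confirm the choice by dividing molar glycoside plus aglycone by the output of a matched aglycone-only strain. If that is far below one, remove rmlC, wecDE and vioAB where present. Keep rmlA and rmlB, which make the precursor, and compare absolute titres in triplicate.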